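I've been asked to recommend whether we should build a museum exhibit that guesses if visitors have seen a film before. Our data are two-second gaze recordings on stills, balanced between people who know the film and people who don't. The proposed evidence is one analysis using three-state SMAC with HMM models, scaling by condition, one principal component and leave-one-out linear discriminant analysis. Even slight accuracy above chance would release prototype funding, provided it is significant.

That would let a random seed decide our spending. On such recordings, this pipeline's accuracy wanders a few points between seeds, switching weak results into or out of significance. Label shuffling alone misses it because the fits never change.

I'll replace scaling by condition with pooled scaling, fitting all preprocessing and the classifier on training folds. Then I'll refit under 10 seeds listed beforehand, testing each against an identical set of 2,000 participant shuffles. My memo will show every result. If significance switches, I'll call the evidence fragile and advise waiting.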